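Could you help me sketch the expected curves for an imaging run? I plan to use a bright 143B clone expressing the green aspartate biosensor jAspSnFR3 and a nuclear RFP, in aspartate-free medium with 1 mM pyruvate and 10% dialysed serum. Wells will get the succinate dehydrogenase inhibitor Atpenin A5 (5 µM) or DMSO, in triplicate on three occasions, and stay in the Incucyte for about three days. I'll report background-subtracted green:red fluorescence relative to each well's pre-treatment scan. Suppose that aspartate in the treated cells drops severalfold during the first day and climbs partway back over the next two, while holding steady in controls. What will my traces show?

The sensor brightens when it binds aspartate and responds far faster than your changes occur, while the red signal corrects for the amount of expressing cell material. The ratio should therefore follow aspartate unless something else moves either channel substantially.

Over three days, I would consider drift in the sensor or its reference. Slowed growth can enlarge cells or alter the balance of cytosolic sensor and nuclear RFP, and GFP-based sensors respond to pH. To hide a severalfold aspartate drop or invent the rebound, though, these effects would need to be comparable to the sensor's large binding response. Both proteins are fairly stable and are diluted by the same growth, cytosolic pH is regulated, and bleaching from intermittent scans is slight. Accumulating succinate lacks the amino group that the binding site recognises, so it should compete poorly. I would expect modest baseline drift, mostly late if the controls become crowded and acidify their medium.

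The other issue is saturation. Binding is nonlinear, and a sensor that stayed fully occupied even at the trough would give a flat trace. A severalfold depletion is the kind of change this sensor was built to report in cultured cells, however, so partial saturation is much more likely to compress the response than erase it.

I would sketch both curves starting at 1, with DMSO staying close to that level, perhaps after a brief wobble from dosing. The Atpenin A5 curve should fall over the first day, reach a trough at roughly 24 hours, and then rise over days two and three while remaining below the controls. The fluorescence will probably change by a smaller factor than aspartate does, so read the traces for direction and timing, and calibrate against LC-MS if you need concentrations. Seed sparsely enough that the controls remain subconfluent.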